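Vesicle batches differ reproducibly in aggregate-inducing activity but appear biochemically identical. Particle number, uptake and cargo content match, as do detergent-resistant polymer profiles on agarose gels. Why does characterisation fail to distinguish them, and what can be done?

The batches may differ in small oligomers, which agarose gels resolve poorly and detergent can dissociate. Aggregate conformation or a rare, highly active subpopulation could also explain it. Your assays measure bulk amount and large polymers, whereas seeding depends on structure, the number of growing ends and access to the cytosol. Equal uptake does not mean equal endosomal escape.

I would first cross-link intact, cargo-matched vesicles in PBS before adding detergent. Start with 0.005% fresh glutaraldehyde for 15 minutes at 37°C, titrating for your protein. Quench with Tris, run gradient SDS-PAGE and blot, comparing monomer, discrete oligomers and larger material. Include vesicles carrying only the soluble protein, which can smear even when their lysate stays monomeric. More small oligomers may mean better seeding, but that link is unproven.

Then titrate each batch in threefold steps, comparing intact vesicles with sonicated contents delivered by lipofection at matched cargo. A gap that persists points to the seeds, while one that closes points to delivery.

- For conformation, compare proteinase K fragment patterns after lysis and stability across roughly 0 to 4 M guanidine. Different profiles support distinct conformers.
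- For seed number, use endpoint dilution in a seed amplification assay or reporter cells, since equal polymer mass can contain very different numbers of seeds.
- For a rare subpopulation, separate on an iodixanol gradient and assay each fraction. This also reveals co-purifying free aggregates.
- For delivery, use a split-luciferase cytosolic delivery assay or galectin-3 puncta for endosomal damage, then compare surface proteins and lipids.

Check whether activity tracks donor passage, harvest conditions or freeze-thaw history, and immunodeplete the cargo after lysis to confirm it is responsible. If nothing separates the batches, standardise by seeding activity against an aliquoted reference batch.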